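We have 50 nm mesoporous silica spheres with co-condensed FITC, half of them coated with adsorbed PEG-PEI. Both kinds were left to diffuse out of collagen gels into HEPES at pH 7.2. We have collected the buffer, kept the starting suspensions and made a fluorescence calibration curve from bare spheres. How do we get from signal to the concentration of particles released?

Dissolve samples and standards alike in 1 M NaOH overnight, making standards from each formulation's starting suspension in matching medium.

This follows from signal = blank + concentration × dye content × brightness per dye. Despite its positive charge, PEG-PEI can dim particles roughly 5- to 20-fold, so your curve would undercount them. Evidence is limited, so measure (coated − blank)/(bare − blank) on intact particles at equal silica concentration.

Dissolution equalises brightness per dye, and matched standards account for dye content. Reading at 490/520 nm then gives concentration = (signal − blank)/slope.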